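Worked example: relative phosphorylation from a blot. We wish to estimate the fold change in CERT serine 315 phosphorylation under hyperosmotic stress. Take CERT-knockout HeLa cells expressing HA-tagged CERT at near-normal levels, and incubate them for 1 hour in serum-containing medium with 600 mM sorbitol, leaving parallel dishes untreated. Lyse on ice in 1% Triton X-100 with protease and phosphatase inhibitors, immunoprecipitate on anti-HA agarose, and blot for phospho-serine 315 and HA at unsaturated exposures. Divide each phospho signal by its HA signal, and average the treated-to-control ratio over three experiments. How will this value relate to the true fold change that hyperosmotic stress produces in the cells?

The phospho signal is proportional to the amount of CERT phosphorylated at serine 315, and the HA signal is proportional to the total CERT recovered. Their quotient is therefore the phosphorylated fraction multiplied by a constant reflecting the antibodies and exposures. When treated and control samples share a blot, that constant cancels, as do differences in loading and immunoprecipitation yield.

One possible bias is selective extraction. Serine 315 phosphorylation strengthens binding to VAP on the endoplasmic reticulum, so phosphorylated CERT might be lost in the pellet. To matter, a substantial, differently phosphorylated pool would have to become insoluble in one condition. However, 1% Triton dissolves these membranes and releases VAP with its partners, making a large loss unlikely. The HA tag also allows capture independently of phosphorylation at this site.

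Another possibility is that phosphorylation changes during harvesting, as the osmotic stress is removed. This would require appreciable enzyme activity, which prompt lysis on ice with phosphatase inhibitors largely prevents. The treatment itself is strong, but HeLa cells generally remain intact and able to signal for one hour.

The averaged ratio should therefore approximate the true fold change in the fraction of CERT phosphorylated at serine 315 after one hour in 600 mM sorbitol, within ordinary blotting error. It is a population average for the tagged protein and does not give absolute occupancy. Its precision will depend mostly on how clearly the untreated phospho band stands above background.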